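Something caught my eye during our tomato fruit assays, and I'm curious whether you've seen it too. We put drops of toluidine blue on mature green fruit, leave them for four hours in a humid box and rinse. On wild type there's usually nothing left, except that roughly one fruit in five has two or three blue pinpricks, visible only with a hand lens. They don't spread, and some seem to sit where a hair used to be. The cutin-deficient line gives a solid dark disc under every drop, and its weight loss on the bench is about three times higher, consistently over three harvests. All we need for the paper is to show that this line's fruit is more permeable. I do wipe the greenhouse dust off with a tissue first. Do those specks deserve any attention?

No, they don't affect your conclusion. Isolated pinpricks are common on normal tomato fruit, where broken hairs or tiny scratches let dye through, and your tissue wipe probably snaps a few hairs. Solid discs under every drop, backed by threefold higher weight loss over three harvests, show clearly that the line is more permeable.

For any further fruit, rinse the dust off with water and let them air dry, treating both genotypes alike, but there is no need to repeat anything. Show representative photographs beside the weight loss data, mention that wild type occasionally had pinpoint staining, some apparently at trichome bases, and write it up.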